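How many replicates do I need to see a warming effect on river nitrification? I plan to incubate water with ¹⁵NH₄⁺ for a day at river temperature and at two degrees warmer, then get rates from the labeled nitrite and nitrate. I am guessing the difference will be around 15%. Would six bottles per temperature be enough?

Before adding replicates, arrange to measure ammonium concentration and ¹⁵N fraction at the beginning and end at each temperature. Dividing by the initial fraction assumes it never changes. If one temperature releases more unlabeled ammonium, its rate is biased lower in every bottle, so replication cannot help.

I don't know that warming does this in rivers. However, effects of your size can depend on the method. In water from one lake, slight acidification gives a 10–15% decrease by the initial-fraction calculation and none by ¹⁵NO₂⁻ isotope dilution.

Try recalculating each treatment as rate = excess ¹⁵N gained in nitrite plus nitrate ÷ (time × mean excess ammonium label fraction), estimating the mean from your two measurements. Report those rates, and confirm any remaining difference with new river water.

Without ammonium isotopes, and with rates near 0.5 µM per day, run matching ¹⁵NO₂⁻ bottles and call the effect unresolved if the methods conflict.

Keep your six bottles for the first run, and put any spare budget into the ammonium samples.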